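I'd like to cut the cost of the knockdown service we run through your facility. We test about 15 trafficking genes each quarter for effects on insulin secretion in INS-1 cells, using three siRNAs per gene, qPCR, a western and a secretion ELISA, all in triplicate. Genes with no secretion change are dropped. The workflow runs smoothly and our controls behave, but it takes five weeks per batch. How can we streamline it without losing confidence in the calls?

Run the secretion assay first with pooled siRNAs, and save most westerns and individual siRNAs for hits. At present, much of your effort goes into validating genes that you then drop.

For the first pass, pool the three siRNAs per gene at your current total concentration, which takes you from 45 conditions to 15. Keep three independent transfections, basal and stimulated glucose, and non-targeting and positive controls on every plate. Run one ELISA well per sample if your technical replicates normally agree within about 10%, and freeze lysates for RNA and protein as you go.

Keep one qPCR check per pool before dropping a gene, because no change means little without knockdown. Retest anything below about 70% depletion, and record other negatives as "no effect at this knockdown", since a trafficking step can run normally on a quarter of a protein yet fail near 90% loss. That pattern is uncertain and may not hold for your genes, so check by plotting secretion against remaining protein for each past hit's three siRNAs. Add a western for negatives where the protein is known to be long-lived or the gene is a strong candidate, and push those toward 90% protein loss before dropping them.

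Set a generous threshold for advancing genes, such as two standard deviations of your historical control variation, and carry borderline cases forward. Then test the three siRNAs separately, requiring at least two to agree, and confirm protein loss. Measure insulin content at this stage to separate a secretion defect from reduced insulin stores or cell number. With three hits, you would run 24 conditions in total instead of 45, and westerns for about three genes plus selected negatives instead of 15. Expect first calls in roughly two to three weeks, although confirmed hits may still take five.

If ELISA kits remain the main expense, price an HTRF or Lumit insulin assay, provided you have a compatible reader. If more than about half your genes usually score, pooling saves little, so keep the siRNAs separate and just defer the westerns.

Before switching, apply the new thresholds to your last few batches, then include two known modest hits in the first pooled run. Recovering those will show whether pooling preserves the sensitivity you need.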